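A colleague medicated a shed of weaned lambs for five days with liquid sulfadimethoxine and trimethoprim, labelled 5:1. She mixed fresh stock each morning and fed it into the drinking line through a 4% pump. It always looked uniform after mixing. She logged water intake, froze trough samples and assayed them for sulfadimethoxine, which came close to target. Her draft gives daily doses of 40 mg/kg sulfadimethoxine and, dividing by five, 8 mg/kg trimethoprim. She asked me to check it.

The trimethoprim figure is unsupported and could be more than ten times too high. The less soluble ingredient can be lost between concentrated stock and trough, probably by precipitation, while its partner arrives normally. Fresh, uniform-looking stock does not rule this out.

She should assay the frozen samples for trimethoprim. Each drug's daily dose is its own trough concentration (mg/L) times water intake (L/kg), summed over the day's intervals. Until then, the trimethoprim entry should read "not determined", with a footnote giving the nominal dose and warning that delivery may have been far lower. She cannot borrow a correction factor, because the evidence on such losses is narrow and her system may differ.

Next time, she should measure both drugs in the stock and several troughs, before each renewal and about 1, 4, 8 and 12 hours later. If trimethoprim alone stays low, she can try weaker stock at a higher pump fraction and assay again. Any claim that both drugs acted also needs plasma data, since oral trimethoprim barely reaches the blood in weaned lambs.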